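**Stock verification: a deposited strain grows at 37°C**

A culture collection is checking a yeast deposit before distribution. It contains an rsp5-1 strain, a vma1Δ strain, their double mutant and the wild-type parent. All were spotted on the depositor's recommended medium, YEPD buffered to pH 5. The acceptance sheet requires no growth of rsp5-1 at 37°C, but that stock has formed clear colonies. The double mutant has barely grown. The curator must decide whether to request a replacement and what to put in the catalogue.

**Likely cause**

The stock is probably correct. YEPD buffered to pH 5 suppresses the temperature sensitivity of rsp5-1, while the same allele combined with a V-ATPase deletion grows very poorly there at 37°C. An acceptance rule that specifies temperature without medium can therefore reject a good strain. The phosphatase allele glc7-12 is also suppressed, so a gene need not have an obvious connection to pH.

**What to do**

1. Before discarding anything, spot the rsp5-1 stock and its parent on both buffered and unbuffered YEPD, at 25°C and 37°C. This is the deciding test. If the mutant grows at 37°C only on buffered plates, it passes. If it grows on both media, measure the incubator temperature and verify the genotype.
2. To verify the double mutant's phenotype, place all four genotypes together on pH 5 plates at each temperature. Ask for independent spores isolated at 25°C, and confirm that the vma1Δ strains grow poorly at pH 7.5.
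3. Express growth as a fraction of the parent's on the same plate. Multiply the two single-mutant values, and list a negative interaction only if the double mutant falls clearly below that product.
4. Do not describe Rsp5 as fully functional at pH 5 on the strength of colonies. That claim requires a direct assay, such as ubiquitination of a substrate, with controls shifted to 37°C in parallel.
5. Amend the acceptance sheet to specify unbuffered YEPD for checking the single mutant.

**Limits**

The evidence is qualitative and covers only two alleles, and suppressed colonies may be smaller than wild type. For other alleles, backgrounds or species, rely on step 1. Record the full buffer recipe in the catalogue, since acidity, potassium or osmotic strength could be responsible. If the cause matters, vary pH while holding salt constant.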